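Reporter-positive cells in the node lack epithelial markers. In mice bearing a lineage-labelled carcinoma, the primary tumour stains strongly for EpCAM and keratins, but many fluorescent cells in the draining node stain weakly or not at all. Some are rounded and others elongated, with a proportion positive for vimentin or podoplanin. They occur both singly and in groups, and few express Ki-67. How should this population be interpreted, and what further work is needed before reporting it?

These are most likely host cells that have acquired the reporter, possibly mixed with some tumour cells. Rounded cells suggest macrophages or dendritic cells carrying tumour material, while elongated, podoplanin-positive cells suggest follicular dendritic cells (FDCs), fibroblastic reticular cells or lymphatic endothelium. In immunocompetent mice, FDCs can retain foreign reporter protein, and their CD45-negative networks mimic tumour clusters. Vimentin and low Ki-67 fit all of these, so neither establishes epithelial-mesenchymal transition (EMT) or dormancy. Nor does podoplanin prove host origin, since metastatic cells can express it.

Start by co-staining for CD45, CD68, CD11c, CD31, PDGFRβ and CD21/35, with IgD to outline follicles, and examining confocal stacks. Punctate reporter within LAMP1-positive vesicles indicates uptake and reticular signal along CD21/35-bright networks indicates retention, whereas reporter filling the cytoplasm of an intact, nucleated cell favours expression. Include unstained nodes from mice with unlabelled tumours to assess autofluorescence.

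If labelling depends on Cre, the next possibility is recombination in host cells. Check tumour-free and uninduced mice, ideally with inflamed nodes. Transplanting the tumour into reporter-negative hosts removes this ambiguity, though not protein transfer.

True EMT remains possible, but needs genetic evidence. Sort the cells and test for a tumour-specific mutation, ideally in single cells, since engulfed DNA can contaminate bulk samples. A recombined reporter allele alone cannot exclude off-target labelling. If sorting yields too few, use RNA in situ hybridisation for the reporter alongside host markers. Outgrowth in culture or after transplantation would then demonstrate growth potential.

Until then, report them as "reporter-positive, epithelial-marker-low cells of undetermined origin" and keep them out of metastasis counts.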